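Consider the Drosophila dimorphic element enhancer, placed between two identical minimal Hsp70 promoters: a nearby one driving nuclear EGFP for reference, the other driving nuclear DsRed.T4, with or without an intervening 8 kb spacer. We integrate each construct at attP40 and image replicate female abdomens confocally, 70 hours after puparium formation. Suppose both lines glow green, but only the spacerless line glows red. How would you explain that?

We start with the green signal, which tells us that the enhancer is active in both lines at this stage. The red signal in the spacerless line tells us that the second promoter responds and that DsRed.T4 has had time to mature. Since the insertion site, sex and age are matched, we can attribute the difference to the spacer.

Might the nearby promoter simply be monopolising the enhancer? It is present at the same position in both constructs, and without the spacer both reporters are expressed, so its presence alone does not shut out the other promoter. It could take a larger share once its rival is moved away, but that would itself be a consequence of the added separation, and our comparison concerns promoters in this shared arrangement.

We conclude that the 8 kb spacer has put the red reporter's promoter beyond the enhancer's effective reach in this construct. The enhancer still drives the nearby Hsp70 promoter, but communicates too weakly with the distant one to produce detectable red fluorescence.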